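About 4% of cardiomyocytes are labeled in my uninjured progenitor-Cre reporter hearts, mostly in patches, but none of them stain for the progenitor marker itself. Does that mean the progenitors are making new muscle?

No, not on that evidence. Assuming your Cre is constitutive, the likeliest explanation is that it was active during development, in cardiac precursors or young cardiomyocytes, which then divided to form patches. The reporter stays on permanently, so absent marker staining is expected whether the label arose in an embryo or last week. Adult mouse cardiomyocytes also renew at only about 1% a year or less, making 4% a lot to attribute to new muscle in an uninjured heart.

The next possibility is weak or transient Cre expression in existing cardiomyocytes, below what your antibody detects. This complicated the c-Kit lineage studies, although it tends to give scattered single cells. Fusion with labeled cells can also contribute, but would rarely produce patches.

The quickest check is to compare hearts at birth, weaning and adulthood, using three to five animals per age. If a similar fraction is already labeled in pups, development explains your result. A rise in adulthood could mean either new muscle or continuing recombination, so look for Cre and marker transcripts in myocytes by RNAscope. Count with wheat germ agglutinin outlines and troponin T, or use dissociated cells, because labeled capillaries are easily mistaken for the myocytes they touch. Include a reporter-only heart to assess leak and autofluorescence.

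To test adult progenitors directly, use a CreERT2 driver, pulse at about eight weeks, and compare hearts one week later with those chased for three to six months, alongside vehicle controls. You want labeled progenitors and essentially no labeled myocytes at the start, followed by a rise. If your line is already inducible, those baseline and vehicle groups are the first thing to run.

If myocytes label from the outset, reverse the experiment by prelabeling them with Myh6-MerCreMer and looking for dilution by unlabeled cells, although this will miss very small contributions. Rigorous tracing so far indicates that new adult cardiomyocytes come overwhelmingly from existing ones.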